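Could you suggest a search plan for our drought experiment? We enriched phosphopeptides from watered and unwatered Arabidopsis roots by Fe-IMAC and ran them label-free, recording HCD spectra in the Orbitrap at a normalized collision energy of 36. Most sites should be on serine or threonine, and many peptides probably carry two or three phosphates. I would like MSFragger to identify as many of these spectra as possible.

Spectra like yours form in collisions that strip off most phosphates, so the precursor mass includes them while the fragments largely do not. Even a triply phosphorylated sequence can therefore be identified from one summed mass shift.

Use labile mode with S/T/Y offsets of 0, 79.96633, 159.93266 and 239.89899, delta mass localization and a −18.01056 fragment remainder. Delete variable phosphorylation entirely. Keeping both adds poorly supported candidates and may cost a tenth or more of your matches. That margin is uncertain in plants, so try one root sample both ways at 1% FDR.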